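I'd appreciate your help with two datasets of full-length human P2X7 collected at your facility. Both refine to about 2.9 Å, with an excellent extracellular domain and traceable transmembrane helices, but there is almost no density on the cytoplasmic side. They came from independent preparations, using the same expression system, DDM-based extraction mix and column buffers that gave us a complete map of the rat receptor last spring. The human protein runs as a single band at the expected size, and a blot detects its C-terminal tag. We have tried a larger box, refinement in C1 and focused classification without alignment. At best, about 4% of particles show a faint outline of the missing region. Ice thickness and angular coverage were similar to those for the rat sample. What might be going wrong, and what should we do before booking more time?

Most likely, the cytoplasmic region is present but disordered because your extraction mix has too little cholesteryl hemisuccinate (CHS). Human P2X7 needs more than rat to keep this region ordered. Your gel and blot argue against truncation, and further processing is unlikely to rescue it.

Check your recipe, then solubilize in 40 mM DDM and about 17 mM CHS (1.02 g DDM and 517 mg CHS Tris salt per 50 mL final volume), sonicating the stock until dissolved. Standard 5:1 or 10:1 premixes supply much less. Your column buffers can stay. The optimum is uncertain, so compare preparations by the fraction of complete particles in 3D classification.

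If that fails, I would consider these causes, in order:

- Palmitoylation may be incomplete, loosening the cysteine-rich anchor that holds the cytoplasmic cap. Compare human and rat by acyl-PEG exchange. If it is low, avoid DTT, keep the pH near 7 and vary the harvest time.
- The ballast may have lost its GDP or structural zinc. Omit EDTA and try 100 µM GDP throughout.
- Your clone may carry an unfavourable variant. Check now for changes such as E496A or I568N, and revert any you find.

The quickest comparison is small-scale fluorescence SEC after a ten-minute heat challenge, with rat as the benchmark. Add limited proteolysis, since the stable extracellular domain could mask a poorly folded tail.

Take the high-CHS preparation to a short screening session, and book a full collection once side-view 2D classes show cytoplasmic density. An equally sized subset of your rat data will show what to expect. If nothing works, exchange into about 0.01% GDN and freeze the same day, or move to cholesterol-containing nanodiscs.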